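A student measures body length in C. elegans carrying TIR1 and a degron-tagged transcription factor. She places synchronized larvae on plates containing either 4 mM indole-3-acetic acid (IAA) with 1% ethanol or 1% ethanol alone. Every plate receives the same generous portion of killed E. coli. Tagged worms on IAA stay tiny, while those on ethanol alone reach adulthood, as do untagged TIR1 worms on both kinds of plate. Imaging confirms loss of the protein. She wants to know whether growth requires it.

**1. How do small worms arise on auxin plates?**

They may lack the target protein or lack food. At about 4 mM, live lawns can grow poorly on either IAA or naphthaleneacetic acid added from ethanol stocks.

**2. Could poor lawn growth explain these lengths?**

No. She supplied equal portions of dead bacteria, so the food supply never depended on bacterial growth.

**3. How should she proceed?**

She should compare lengths across replicate plates as usual. The strong defect, confirmed depletion and healthy controls support the conclusion that growth requires the protein.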